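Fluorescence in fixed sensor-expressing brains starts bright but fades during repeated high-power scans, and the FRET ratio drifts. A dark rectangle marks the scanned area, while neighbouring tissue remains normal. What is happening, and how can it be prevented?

This is photobleaching, as the dark rectangle matching the scan shows. Donor and acceptor bleach at different rates, and losing acceptor also unquenches the donor, so the ratio drifts.

Lower the laser power, shorten the dwell time, and take fewer averages and slices. Recover signal by opening the pinhole to about 2 Airy units and collecting both channels simultaneously. Focus using transmitted light or a neighbouring area, then measure from the first scan of a fresh field.

Test your settings with ten repeat scans of spare tissue, aiming for ratio drift well below your expected effect. If fading persists, try an antifade mountant compatible with fluorescent proteins, using it for every sample because mountants can shift ratios. Exclude areas already bleached, as their ratios cannot be reliably corrected.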